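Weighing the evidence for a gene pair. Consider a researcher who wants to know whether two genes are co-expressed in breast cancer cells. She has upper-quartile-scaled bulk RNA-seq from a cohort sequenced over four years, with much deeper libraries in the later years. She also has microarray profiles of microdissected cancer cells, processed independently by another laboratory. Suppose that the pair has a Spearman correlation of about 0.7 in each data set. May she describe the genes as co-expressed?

She may, and the reason lies in her second data set.

Taken alone, the sequencing result would deserve suspicion. Many genes in bulk tumour RNA-seq have counts that do not rise in proportion to library size, and one scale factor per sample cannot correct them adequately. Scaled cohorts that combine periods of very different depth contain strong correlations absent from microarrays, and lack others that microarrays show. Misleading correlations also follow flow cell chemistry and tumour purity. Anyone relying on such a cohort alone should apply RUV-III with pseudo-replicates before interpreting gene pairs.

The useful test is to ask which of these influences could have reached both measurements. The arrays have no sequencing depth or flow cell, and they share no plates with the RNA-seq. Microdissection removes most of the surrounding stroma, so they do not share the bulk samples' admixture either. The correlation is nevertheless equally strong.

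For this pair, the ordinary reading is reasonable. She should report the genes as co-expressed and present both measurements as her evidence.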